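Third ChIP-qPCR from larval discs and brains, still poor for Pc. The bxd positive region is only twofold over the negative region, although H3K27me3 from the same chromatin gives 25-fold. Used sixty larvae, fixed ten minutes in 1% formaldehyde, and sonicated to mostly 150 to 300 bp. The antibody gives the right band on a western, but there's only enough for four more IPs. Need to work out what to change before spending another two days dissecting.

My best bet is that Pc is under-crosslinked, then lost during hard sonication. H3K27me3 survives both, so its 25-fold mainly validates the tissue and primers. The other suspect is the antibody, since a western doesn't show that it binds fixed protein.

1. I'll test fixation before dissecting again, using embryos or cultured cells in which bxd is repressed. Half gets my current fix. Half gets 2 mM DSG in PBS for 30 to 45 minutes, then fresh 1% formaldehyde for 10 to 15 minutes. Embryos need dechorionation and heptane, so a quick batch of inverted larval anterior halves is an easy alternative.

2. I'll sonicate only to about 300 to 600 bp, keeping samples cold and SDS near 0.1%. Shearing checks cost no antibody.

3. I'll spend two Pc IPs on that comparison, incubating overnight at 4 °C, with IgG and H3K27me3 alongside. My bxd primers must sit on the PRE core, where Pc should peak.

4. Before any of this, I'll recalculate the old runs as percent input. If bxd is near IgG, recovery is the problem. If the negative region is high, I need preclearing and better washes instead.

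If either condition approaches tenfold, I'll use the last two IPs on discs and brains. If both stay at twofold, I'll switch to a ChIP-validated Pc or Ph antibody, or Pc-GFP with anti-GFP.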